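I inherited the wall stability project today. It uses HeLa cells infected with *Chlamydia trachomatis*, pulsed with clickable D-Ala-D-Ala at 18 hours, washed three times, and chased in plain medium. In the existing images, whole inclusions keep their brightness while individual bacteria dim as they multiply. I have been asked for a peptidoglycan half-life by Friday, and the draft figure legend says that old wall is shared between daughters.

Before I accept that legend, I need to know whether labeling stopped at the wash. Wall label follows dL/dt = I − kL. If retained probe sustains incorporation I, the total sits near I/k even when the turnover constant k is large. Division then dims each bacterium either way, so growth correction cannot help me. Nor can I trust excess unlabeled D-Ala-D-Ala to stop relabeling.

What I need most is a reversible block. I will confirm that 125 µM MP265 prevents labeling when added with probe, then chase with inhibitor, vehicle, or competitor. I will fix at 0, 5, 15, 30, 45 and 60 minutes, then hourly, since the label could vanish within an hour.

In spare wells, I will remove MP265 after one hour and allow 30 and 60 minutes without probe. Returning signal would reveal a reservoir.

I will fit blocked, background-subtracted inclusion totals to A·exp(−kt) + C and report ln(2)/k as the half-life during synthesis arrest. I also need a counterstain, a viability assay and a second inhibitor to check for drug damage.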